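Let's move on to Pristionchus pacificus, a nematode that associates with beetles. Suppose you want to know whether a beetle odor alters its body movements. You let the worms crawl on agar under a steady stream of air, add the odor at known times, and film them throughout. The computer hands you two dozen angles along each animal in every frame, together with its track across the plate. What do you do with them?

Most of you would add up the absolute angles. But imagine a worm that stops veering and starts making deeper, regular waves. It has lost one sort of bend and gained another, and your number barely moves. Keeping the signs won't rescue you, because bends to opposite sides average away.

So pull the two sorts apart. Run principal components on wild-type postures, covering runs and turns. Project each frame onto the first two components, the eigenworms, and rebuild the posture from those alone. That is undulation. Subtract it from the real posture, and you have turning. Now sum the absolute angles within each part. Take forward crawling only, and average both amplitudes around odor onset, just as you would around a neuron's calcium peaks. Compare that with plain air switches.

We know this tradeoff from C. elegans, so check that it carries over. Does your rebuilt wave travel down the body? Does the remainder grow where the track curves? If so, and both amplitudes stay flat, you can report that you detected no change.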